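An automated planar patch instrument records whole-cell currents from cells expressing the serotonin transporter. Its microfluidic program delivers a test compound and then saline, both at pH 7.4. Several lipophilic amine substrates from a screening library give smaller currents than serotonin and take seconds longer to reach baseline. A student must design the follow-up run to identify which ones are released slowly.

Run the follow-up entirely at external pH 5.5, and end substrate pulses directly in saturating blocker.

**1. Why is acidic saline helpful but insufficient?**

Acid reduces the neutral amine that enters cells and inhibits from inside, largely restoring amplitudes. Some still gets in, then diffuses back and reactivates transporters during a saline wash. This happens on a chip just as it does with a pipette.

**2. What should the instrument deliver?**

It should apply substrate for 5 seconds at five to ten times Km, followed by 100 µM cocaine at pH 5.5 with no intervening rinse. Exchange must finish within 100 ms. Serotonin wells get the same program, and each decay is fitted with one exponential. Because success has varied across laboratories, include saline-wash wells to check the effect yourself.

**3. What if a hit now decays exactly like serotonin?**

Rebinding then explains its entire apparent slowness. Release is at least as fast as the potassium-dependent return step. Only hits that stay slow remain candidates for slow release or a slow conformational transition.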